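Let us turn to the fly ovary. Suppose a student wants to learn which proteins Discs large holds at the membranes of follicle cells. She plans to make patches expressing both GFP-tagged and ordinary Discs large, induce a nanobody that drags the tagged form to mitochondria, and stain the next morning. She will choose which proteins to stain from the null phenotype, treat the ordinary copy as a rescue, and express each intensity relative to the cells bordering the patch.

A quick reading could tell her that nothing moved, when a partner had left and come back, or had moved in her reference cells too.

Consider the pupal wing. Trap tagged Dishevelled there and Prickle spills into the cytoplasm, untagged copy notwithstanding. Dishevelled stabilizes Prickle in the adjoining cell, and freed Prickle presumably relays the disturbance onward. Untargeted cells are affected distal to the clone, but not proximal to it. Nulls show none of this release, and when Dishevelled is removed with a protease, it is over within an hour.

Whether follicle cells do likewise is something she must check. She should clear the tagged protein fast, fix immediately and an hour afterward, and stain several partners. Alongside, she needs uninduced ovaries, induction alone, and nanobody without its target. She should measure a small, constant circle of cytoplasm within the patch and in successive cells on each side, averaging each position per egg chamber.

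If a partner shifts inside the patch, she gives up the rescue claim. If bordering cells shift, she takes her reference from separate females.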